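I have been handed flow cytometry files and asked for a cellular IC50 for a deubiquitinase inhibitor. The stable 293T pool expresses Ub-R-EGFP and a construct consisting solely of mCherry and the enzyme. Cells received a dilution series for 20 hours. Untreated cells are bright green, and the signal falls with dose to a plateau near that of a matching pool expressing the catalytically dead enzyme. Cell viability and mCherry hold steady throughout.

Before fitting, I need to know that green fluorescence reflects catalysis. That can fail when a high-affinity nanobody holds the enzyme on the reporter. The bound fusion can then protect the reporter without cutting ubiquitin, hiding inhibition until the tether is weakened by mutation.

This construct contains only mCherry and the enzyme, so there is no tether to weaken. The enzyme rescues the reporter unaided, and the dim dead-enzyme pool confirms that rescue needs its active site. The ordinary analysis applies.

I will gate live, single, mCherry-positive cells identically in every sample and divide each mean EGFP value by the untreated mean. Next I will fit a four-parameter logistic curve against log concentration, check that the doses define both plateaus, and report the midpoint as the IC50 with its uncertainty. Steady viability and mCherry argue against toxicity or a general loss of expression. I will label the value as cellular potency on an artificial reporter, since potency against purified enzyme may be quite different.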